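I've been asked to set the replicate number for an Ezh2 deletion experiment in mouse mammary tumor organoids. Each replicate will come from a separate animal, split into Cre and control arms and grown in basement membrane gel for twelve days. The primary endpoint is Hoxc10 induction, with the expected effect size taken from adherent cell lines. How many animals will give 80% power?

Pseudoreplication would be the usual complaint, but one animal per replicate answers it.

The weaker input is an effect size borrowed across culture formats. When a silencing enzyme goes, the genes that respond in one format may not respond at all in another, probably because the mark hangs on at their promoters.

If that's true of Hoxc10 here, no sample size will suffice, and we'd misread the negative as EZH2 doing little. In mouse lung adenocarcinoma, Hox derepression is confined to monolayers. Null tumoroids keep H3K27me3 on those promoters and raise lineage genes that lose it, such as Foxp2. Mammary tissue may differ, so I need to check.

Since responders can change with the culture system, I'll give no number before an organoid pilot. I'll verify loss of EZH2 protein and the fall in global H3K27me3, inspect unfiltered Hox counts, and map the mark. If Hoxc10 is unexpressed in both arms, I'll choose an endpoint that rises and loses at least half its H3K27me3, and calculate power from that.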